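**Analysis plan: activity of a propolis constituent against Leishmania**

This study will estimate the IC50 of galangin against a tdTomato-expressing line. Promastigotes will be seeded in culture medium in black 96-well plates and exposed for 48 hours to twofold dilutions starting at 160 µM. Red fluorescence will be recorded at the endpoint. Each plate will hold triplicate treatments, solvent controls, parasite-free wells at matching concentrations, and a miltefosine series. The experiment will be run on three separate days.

The standard analysis fits a curve to blank-corrected fluorescence, and its weakness is that any compound light missed by the blank is scored as parasites. This matters in macrophage cultures, where galangin at tens of micromolar can produce background that resists washing, probably because the cells retain it. In those cultures, the IC50 has to come from counts of stained amastigotes.

Our wells contain free promastigotes and no host cells. There are no macrophages to retain compound, and fluorescence is usable for galangin in this format. We will therefore follow the standard analysis without a parallel slide series.

1. We will confirm that solvent controls have grown and that their endpoint signal lies within the reader's linear range.
2. We will subtract the matching parasite-free blank from each reading and average the triplicates.
3. Percent inhibition will equal 100 × (1 − corrected treated signal/corrected solvent signal), using controls from the same plate.
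4. As routine quality control, we will plot blanks and responses against concentration and inspect the highest doses for precipitate. Since experience across filter sets is limited, these plots will also confirm normal behaviour on our reader.
5. We will fit a four-parameter logistic curve to each run. An IC50 will be given only when the tested doses bracket 50% inhibition. Otherwise, we will report inhibition at each dose.
6. Miltefosine will be analysed identically to monitor consistency between days.
7. We will report the three galangin estimates, their geometric mean, and a 95% confidence interval calculated on the log scale.

The conclusions will apply to promastigotes only. A well-behaved curve here will not validate the readout for infected macrophages, and any extension to that stage will require its own plan, with amastigote counts and host-cell toxicity measurements.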